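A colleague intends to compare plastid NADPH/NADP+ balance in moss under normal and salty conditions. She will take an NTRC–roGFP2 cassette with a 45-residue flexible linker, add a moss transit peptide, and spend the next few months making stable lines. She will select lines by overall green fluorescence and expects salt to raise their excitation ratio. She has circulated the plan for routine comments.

Add a 30-residue linker construct and check localization transiently before making stable lines. Overall green fluorescence shows that protein is present, but it does not show that the protein is in plastids.

The concern comes from other systems. In leaves, bench experience is that the 45-residue fusion fails to accumulate in chloroplasts when given the pea ferredoxin-NADP+ reductase transit peptide. In HeLa cells it misses the mitochondria and lights up the cytosol, so brightness can be misleading. The 30-residue version reaches both organelles and responds essentially the same to NADPH in vitro. Moss with its own transit peptide may differ, which is why a brief check is worthwhile.

She should express the two lengths from an identical vector with an identical transit peptide, and overlay each with chlorophyll fluorescence. Where targeting is poor, further shortening should be tried ahead of a new linker composition or transit peptide.

The salt experiment should go ahead with lines chosen for plastid localization, made from a construct that passes this check.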